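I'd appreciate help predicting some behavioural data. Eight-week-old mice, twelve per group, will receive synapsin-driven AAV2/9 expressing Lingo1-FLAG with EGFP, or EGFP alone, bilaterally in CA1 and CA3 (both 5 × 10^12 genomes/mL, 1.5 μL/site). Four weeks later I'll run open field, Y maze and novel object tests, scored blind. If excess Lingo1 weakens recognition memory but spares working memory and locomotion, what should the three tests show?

The open field measures locomotion, Y maze alternation reflects working memory, and novel object preference depends on remembering the familiar object. AAV or EGFP could affect the hippocampus, but both groups share the surgery, capsid, dose and reporter. That would obscure the comparison only if it largely abolished the controls' object preference, which is unlikely.

You should therefore see similar distance and speed in the open field, and similar arm entries and alternation, roughly 60 to 70%, in the Y maze. Controls should spend roughly 65 to 70% of object exploration time on the novel object, while Lingo1 mice should fall towards 50%, with similar total exploration.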